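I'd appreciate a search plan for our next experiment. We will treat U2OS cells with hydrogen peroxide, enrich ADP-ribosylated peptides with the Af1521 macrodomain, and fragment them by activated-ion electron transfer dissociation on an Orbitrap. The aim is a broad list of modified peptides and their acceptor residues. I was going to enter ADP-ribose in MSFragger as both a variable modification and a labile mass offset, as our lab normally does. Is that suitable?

Yes, keep your lab's hybrid setup. The time to abandon the variable modification is when you are searching phosphopeptides fragmented by Orbitrap HCD at a normalized collision energy of 35–37. Much of the phosphate is lost under those conditions, and labile offsets on their own return the most matches.

You will be fragmenting ADP-ribosylated peptides by activated-ion electron transfer dissociation. This tends to leave the modification on the backbone fragments, and a fully labile search finds fewer matches in such spectra. Removing the variable modification would cost you identifications.

Enter ADP-ribose, 541.0611 Da, as a variable modification on the acceptor residues you normally consider. Keep labile mode enabled, with the same mass as an offset. Make sure that the ion series include the c and z ions produced by electron transfer. Then validate, filter to a 1% false discovery rate and assign the acceptor residues with your normal localization procedure. Run the treated samples and their controls through that one workflow, and compile your list from the output.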